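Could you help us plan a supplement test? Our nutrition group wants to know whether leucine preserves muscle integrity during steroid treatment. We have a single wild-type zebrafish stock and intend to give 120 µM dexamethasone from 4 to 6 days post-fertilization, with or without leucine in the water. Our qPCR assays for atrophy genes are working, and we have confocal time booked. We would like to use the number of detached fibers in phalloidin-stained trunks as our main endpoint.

Build in a period of warm swimming just before fixation. Without it, even the steroid-only fish may look intact, leaving leucine nothing to improve. The likely reason is that inactive larvae seldom load their weakened fibers enough to detach them.

1. Pilot the heat step below, because its settings rest on little evidence. Seek mild damage with dexamethasone and nearly none with vehicle. Reduce the time if fish die or all groups tear badly. If nothing tears, verify fbxo32 and trim63a induction in unheated siblings before intensifying it.
2. Prepare vehicle, leucine, dexamethasone and combined treatments, each with heated and unheated arms. Allow at least 20 larvae per arm across three independent experiments.
3. Rear and dose at 28.5 °C. Earlier warming, such as 2 hours at 37 °C, can itself be protective.
4. As treatment ends, give the heated arms 1 hour at 39 °C, fully awake and free to swim. This is the step that makes the comparison informative. Measure the water temperature and keep volumes and timing identical.
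5. Compare activity during that hour. If leucine reduces swimming, fewer tears could be mistaken for stronger muscle.
6. Count deaths, and only now add 0.2 mg/mL tricaine. Transfer promptly to 4% paraformaldehyde for at least 18 hours at 4 °C.
7. Stain with phalloidin and have someone unaware of the treatments count curled fibers that have withdrawn from somite boundaries.
8. Sort larvae into classes of 0, 1–6, and 7 or more detachments. Compare steroid alone with steroid plus leucine by chi-square test, or an exact test for sparse classes.

If you later shorten dosing to about 20 hours or less, you may need extra sensitization. Give all groups 5 mM chloroquine for the final hour, wash out the drugs, and heat at 39 °C for 45 minutes. That version would confound any claim that leucine acts through autophagy.

Because warmth also stresses proteins directly, describe any benefit as reduced susceptibility to detachment under heat challenge.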